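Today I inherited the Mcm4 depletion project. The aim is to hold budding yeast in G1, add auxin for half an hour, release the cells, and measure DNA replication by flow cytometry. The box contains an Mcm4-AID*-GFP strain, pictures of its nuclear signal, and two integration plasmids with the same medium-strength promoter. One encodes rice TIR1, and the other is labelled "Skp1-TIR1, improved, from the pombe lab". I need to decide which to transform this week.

My instinct is to trust that label, since supplying Skp1 should help the ligase assemble. But the improvement belongs to fission yeast. In cerevisiae the fusion can be the weaker degrader, needing something like two hours for a nuclear protein where plain TIR1 needs twenty minutes. I could release cells with plenty of Mcm4 left and misread the replication that follows.

So plain TIR1 is my default. I should expect it to shave off about a third of the protein beforehand, which the fusion would mostly spare. I will measure background-subtracted fluorescence without auxin and calculate leak = 1 − F(receptor)/F(no receptor), using my existing strain as the denominator. I will also check untreated replication against untagged cells.

The timings come from a little reporter work and nobody knows the mechanism, so I will transform both plasmids. Early log cultures, including the receptor-free one, get 1 mM NAA, and I will record F(t)/F(0) every few minutes, then confirm in G1. If the baseline loss disturbs replication, I will use the fusion and lengthen the treatment.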